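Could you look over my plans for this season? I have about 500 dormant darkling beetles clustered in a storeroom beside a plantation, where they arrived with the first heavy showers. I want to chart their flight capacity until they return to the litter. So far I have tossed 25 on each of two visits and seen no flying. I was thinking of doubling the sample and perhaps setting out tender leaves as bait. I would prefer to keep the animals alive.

Put the beetles on a wet earthen tile surrounded by water, and see whether they fly off. This matters far more than sample size. Tossing can draw nothing from dormant beetles that are quite capable of flight, so doing more of it could just make a false conclusion look firmer. They may ignore your bait as well. Animals that came indoors to stay dry are more likely to act when their footing is wet, and the surrounding water leaves the air as their exit.

**Build the arena.** Center the tile in a plastic tray wide enough that it touches no side. Add water until half the tile is covered, and see that the top is wet without being flooded. Mark the waterline for later visits.

**Rehearse on your next visit.** Use dormant beetles, since the behavior of active ones may not carry over. Assign some to tossing and others to the tile. A flight from either group shows ability. Clock each takeoff and choose an observation window with plenty of margin after the last, as there is no standard one. This is also your check on a method whose support is descriptive and limited to one tropical species.

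**Sample monthly.** Pick about 20 beetles at random from the cluster and let them stay on the tile or go. Keep the window, waterline and time of day unchanged. Record flew, showed no flight, or entered water, and chart the number flying against the number tested. Carry on until after arousal. If you need each beetle to count independently, give it a solo trial, because takeoffs may spread through a group.

**Follow up any blank month.** Confirm that active beetles will leave the arena, once you can get some, and offer another escape stimulus. Muscle loss is real in some diapausing species, but it takes dissection to establish.

**Describe the result as takeoff ability.** You will not have measured stamina, and an unknown proportion of those that sit still may be able to fly.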